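Dear student,

A flash of ultraviolet light can fasten a drug analogue to the pocket where it sits. Pharmacologists often believe in that pocket only if excess parent drug blocks the labelling. With weak, greasy drugs, however, a real site can fail this test, possibly because the analogue binds more tightly or both molecules fit.

Cell biologists meet something similar when they grow single mammary cells in gel and count visible organoids. Some progenitors make clones too small to see, and their wells look empty until the contents are replated. In both fields, a trait of the clearest examples has become a condition of entry, and one kind of true case is shut out.

Now to your plan.

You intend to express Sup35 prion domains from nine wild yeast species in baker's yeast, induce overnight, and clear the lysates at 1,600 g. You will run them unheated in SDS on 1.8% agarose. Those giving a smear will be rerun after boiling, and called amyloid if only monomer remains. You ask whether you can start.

You too have conditions of entry, both borrowed from familiar prions. Needing an unheated smear resembles needing a visible organoid, and needing collapse resembles needing the drug to block labelling. You could discard the sturdiest amyloids and then decide that all the species' amyloids behave alike.

The analogies cannot tell us how exceptions look, but some are known, although the evidence is thin. An unfamiliar prion domain's amyloid can partly withstand boiling, and may enter the gel only once boiled, probably because heat breaks up very large assemblies.

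So split every lysate from the outset, in 1% SDS and 50 mM DTT. Give one half seven minutes at room temperature and the other seven in boiling water, and run them together. Accept a smear in either as evidence of amyloid, checking that a heat-sensitive control collapses, and follow up with thioflavin T staining in cells.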